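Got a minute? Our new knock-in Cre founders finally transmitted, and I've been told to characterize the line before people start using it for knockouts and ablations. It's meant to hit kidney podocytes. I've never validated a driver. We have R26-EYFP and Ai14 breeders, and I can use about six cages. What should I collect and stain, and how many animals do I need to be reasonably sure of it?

Use Ai14, since it reveals stray recombination that EYFP misses. Set up three breeding cages, keeping founder lineages separate and using Cre parents of both sexes, and save three for weanlings. Per line, examine three double heterozygotes of each sex at six weeks, three newborns and two Cre-negative Ai14 controls.

Fix in 4% PFA, cryosection, and compare native tdTomato with WT1 and nephrin staining. Score 30 to 50 glomeruli per adult, hoping for over 90% of podocytes labeled, and inspect tubules and parietal cells. Also survey brain, heart, lung, liver, pancreas, gut, spleen and gonads, since anything even faintly red could be ablated. Anyone planning ablations should repeat this at their dosing age and follow cell death daily in a pilot, as a later reporter map may miss vulnerable cells.

Outcross double heterozygotes of both sexes, as uniformly red pups reveal germline recombination. Finally, check urine albumin/creatinine and PAS histology, because the insertion itself could harm podocytes.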